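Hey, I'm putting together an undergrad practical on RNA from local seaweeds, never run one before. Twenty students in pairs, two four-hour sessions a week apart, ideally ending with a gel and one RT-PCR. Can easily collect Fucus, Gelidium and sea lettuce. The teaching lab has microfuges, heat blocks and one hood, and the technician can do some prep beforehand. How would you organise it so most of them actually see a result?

I'd have everyone extract sea lettuce with a standard plant RNA column kit, with backups at every stage. Gelidium makes a good second sample if it passes the trial run, since quick guanidine lysis and a column usually suit it despite its agar. Fucus phenolics and alginate tend to defeat columns, so keep it as an optional comparison that the technician extracts beforehand with CTAB and LiCl.

- Beforehand, have the technician run the whole practical, saving good RNA and cDNA. Test published primers for each seaweed you use, targeting an abundant transcript such as rbcL and aiming for 150 to 300 bp. Grind blotted tissue under liquid nitrogen and store 50 mg portions at −80 °C.
- In session one, allow 30 minutes for pipetting practice, 90 for extraction with on-column DNase, and 90 for reverse transcription with random hexamers and a no-RT control. Freeze the cDNA and remaining RNA.
- In session two, start a 30-cycle PCR immediately, with each pair running their cDNA, no-RT control, water and backup cDNA. Run their RNA on a 1.2% gel while it cycles, then the products on a 2% gel.

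You'll need to borrow a thermocycler if there isn't one. Failing that, the technician can run the PCRs elsewhere between sessions.

Using DTT instead of β-mercaptoethanol, if the kit allows, avoids a hood queue. Have lysis buffer added before the powder thaws, and keep bleach away from kit waste.

Aliquot reagents per pair so one contaminated tube can't sink the class, and warn students that extra RNA bands from chloroplasts are normal.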